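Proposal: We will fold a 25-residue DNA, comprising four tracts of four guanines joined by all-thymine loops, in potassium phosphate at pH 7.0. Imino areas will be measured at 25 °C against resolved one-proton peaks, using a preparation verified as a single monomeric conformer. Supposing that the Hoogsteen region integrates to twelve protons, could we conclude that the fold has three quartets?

Review: A mixture of species is the usual objection to such integrals, but your verification covers that. The remaining question is whether an unseen proton is really absent from the core. Nuclei beside a group that keeps gaining and losing a proton can broaden until they contribute no measurable area. That is probably why a loop cytosine pair stacked on a quartet can erase its four iminos near neutrality, making four quartets look like three. Such folds need counting across a pH series that reaches below 6.

For this to happen, however, a neighbouring base must be changing its protonation state. Your loops contain only thymine, and neither thymine nor any spare guanine titrates near pH 7. With no cytosine, there is no pair to form. Integrate the neutral spectrum as proposed, read twelve protons as three quartets, and proceed to the usual NOE assignment.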